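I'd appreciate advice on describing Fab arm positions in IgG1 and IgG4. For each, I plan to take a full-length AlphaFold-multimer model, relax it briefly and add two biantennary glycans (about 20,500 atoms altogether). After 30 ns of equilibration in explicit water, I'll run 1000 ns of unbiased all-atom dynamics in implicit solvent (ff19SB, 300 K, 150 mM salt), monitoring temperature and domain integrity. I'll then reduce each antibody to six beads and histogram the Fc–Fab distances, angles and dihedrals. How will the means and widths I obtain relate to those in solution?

Your widths will probably be too narrow, and your means biased towards the starting model or whichever compact state it first settles into. They won't be reliable solution values.

The question is whether one microsecond lets the arms revisit their available positions many times. Free Fab arms swing over roughly tens of nanoseconds, and low solvent friction speeds that up. However, escaping Fab–Fc contacts and rearranging the hinge can take microseconds or longer. AlphaFold's arm placement is poorly constrained, 30 ns won't erase it, and implicit solvent often overstabilises contacts between domains. A trapped antibody can still show steady temperature, intact domains and smooth histograms, so an apparent IgG1–IgG4 difference could just reflect the two starting structures.

Run several replicas per subclass from widely different arm arrangements, preferably with enhanced sampling and proper reweighting. Check that different starts give matching distributions with repeated transitions, and that the two chemically identical arms give equivalent statistics. Convergence won't remove solvent-model bias, so compare with solution X-ray scattering before calling these solution distributions.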